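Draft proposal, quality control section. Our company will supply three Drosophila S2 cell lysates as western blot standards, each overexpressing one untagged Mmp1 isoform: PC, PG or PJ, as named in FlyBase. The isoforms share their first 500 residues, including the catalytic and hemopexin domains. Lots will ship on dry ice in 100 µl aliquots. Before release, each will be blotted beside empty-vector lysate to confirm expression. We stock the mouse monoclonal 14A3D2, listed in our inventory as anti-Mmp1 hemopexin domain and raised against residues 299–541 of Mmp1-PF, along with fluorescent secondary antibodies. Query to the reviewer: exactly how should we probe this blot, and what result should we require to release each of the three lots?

The release test depends on one antibody recognizing all three products. The inventory label suggests that 14A3D2 will, since the hemopexin domain is shared. Its immunogen, however, runs to residue 541 of PF, which is 41 residues beyond the stated common region. A monoclonal binds a single epitope, and nothing supplied places that epitope before residue 500.

Most of the immunogen lies within the shared range, so binding to all three is quite possible. Length is a poor guide, though, because an exposed terminal segment can be strongly immunogenic. If the epitope lies there, any isoform lacking that sequence would give no signal however well it was expressed. A good lot would then fail repeatedly, and the empty-vector lane could not explain why. With no tag to fall back on, detection should rest on an immunogen wholly within the common sequence, which the catalytic domain provides.

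The other components are less troublesome. S2 cells can make their own Mmp1, but an equally loaded empty-vector lane measures that background and also reveals nonspecific secondary binding. Secretion may reduce the amount retained in the cells, but lysate is the product being sold, so it remains the correct material to test. Propeptide removal and glycosylation can shift or split bands, making an exact predicted mass too strict a criterion. Shipping on dry ice has no bearing on epitope recognition.

Buy a western-validated mouse antibody raised against the Mmp1 catalytic domain, and probe all three lots with it and your fluorescent anti-mouse secondary. Release each lot when it shows a band near its isoform's expected size, clearly stronger than in equally loaded empty-vector lysate. Do not base release on 14A3D2: its missing an isoform is unproven, but is a credible risk.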